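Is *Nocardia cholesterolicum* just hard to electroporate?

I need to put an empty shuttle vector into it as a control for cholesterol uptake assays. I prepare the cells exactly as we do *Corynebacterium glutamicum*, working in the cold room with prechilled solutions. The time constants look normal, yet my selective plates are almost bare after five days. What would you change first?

Do your washes at room temperature. Skip icing the culture, wash three times with deionized water and once with 10% glycerol, and chill only the final suspension just before pulsing. Cold washes that suit a relative can make this organism clump, which probably restricts DNA access. Warmer washes can give smoother suspensions and many more colonies. The evidence covers just one strain, so try both temperatures on a divided culture, with equal final density and chilling, and compare clumping and yield. Keep washing cold for strains that stay dispersed and transform well.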